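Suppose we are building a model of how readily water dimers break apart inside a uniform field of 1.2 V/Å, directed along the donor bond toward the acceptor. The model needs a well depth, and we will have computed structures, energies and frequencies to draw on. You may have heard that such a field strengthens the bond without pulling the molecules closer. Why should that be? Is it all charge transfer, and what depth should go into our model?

Above about 0.5 V/Å, this bond does strengthen at almost constant length. The main causes are known: electrostatics provides roughly half or more of the attraction, and induction contributes a growing share. Charge transfer may connect binding to the donor stretch's red shift, but that shift is only supporting evidence.

A depth inferred from distance would make your dimers break too easily. Instead, optimize the dimer and each separate molecule at 1.2 V/Å, with the free dipoles aligned to the field. Subtract the dimer energy from the sum of the monomer energies, and use that as your well depth.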